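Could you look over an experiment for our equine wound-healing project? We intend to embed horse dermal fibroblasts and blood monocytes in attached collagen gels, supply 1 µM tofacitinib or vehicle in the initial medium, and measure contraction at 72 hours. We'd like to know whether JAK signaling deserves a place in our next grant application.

Add a separate group that first receives tofacitinib at 24 hours, with its own vehicle. In attached gels of human monocytes and dermal fibroblasts, 1 µM strongly inhibits contraction when given then, but not when given initially, so your plan could miss a real effect. Horse cells may or may not share that behavior, and running both times will tell you.

Check viability, and verify that phospho-STAT3 is suppressed before believing a negative. If either schedule reduces contraction without harming the cells, adopt it and keep JAK in the application.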